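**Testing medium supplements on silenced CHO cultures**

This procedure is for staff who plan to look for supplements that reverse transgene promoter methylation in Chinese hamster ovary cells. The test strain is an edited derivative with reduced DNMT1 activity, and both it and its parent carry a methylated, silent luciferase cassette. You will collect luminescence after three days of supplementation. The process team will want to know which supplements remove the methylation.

1. Set up the edited strain and its parent with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, one treatment per well. In certain human cells with scarce, truncated DNMT1, histone-directed drugs alone activate a reporter that remains methylated. It is not known whether our hamster cells behave that way, and silence before treatment cannot tell us.
2. Read expression at 72 hours to learn what kinds of hits to expect. Induction by tazemetostat or mocetinostat means that supplements may score without removing methylation. Induction by decitabine only makes this less likely for the cassette. If you must skip this trial, allow for such hits.
3. Screen the supplements, then bisulfite-sequence the cassette promoter for each lead and its vehicle control, whatever step 2 showed. This is the deciding measurement, because luminescence reports only expression.
4. For leads that increase light with methylation unchanged, use qPCR and ChIP for H3K27me3 and H3K27ac. These show whether the transcript and histone marks respond.
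5. Tell the process team that a supplement demethylates only when the sequencing shows a drop.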